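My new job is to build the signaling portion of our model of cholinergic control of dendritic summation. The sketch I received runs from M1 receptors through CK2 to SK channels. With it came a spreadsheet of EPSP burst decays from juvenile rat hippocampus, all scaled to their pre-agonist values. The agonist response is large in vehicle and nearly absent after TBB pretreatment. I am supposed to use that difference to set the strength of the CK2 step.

That parameter only makes sense if TBB really stopped the receptor from inhibiting SK. But CK2 inhibitors can prolong EPSPs unaided, TBB by something like a third or more, and the slowing can persist with SK blocked. A burst that is already long may barely respond while the agonist removes half the SK current. Scaling every baseline to 100% would erase the warning, and input resistance can stay normal too.

I therefore need the current itself before fitting anything.

1. I will incubate separate slices for at least an hour in vehicle, 10 μM TBB or 10 μM TMCB, a second CK2 inhibitor. A fourth group gets 200 nM Go6976, since PKC is the competing explanation.
2. I will make perforated-patch recordings with 80 μg/ml gramicidin in a potassium-based internal, adding 1 μM TTX and 10 μM XE-991 to the bath to remove sodium and KCNQ currents.
3. I will clamp at −50 mV, step to +10 mV for 100 ms and measure the outward tail on return.
4. I will collect tails at baseline, in agonist and finally in 100 nM apamin.
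5. For each cell, the SK fraction left is F = (I_agonist − I_apamin)/(I_baseline − I_apamin).
6. I will compare each inhibitor with vehicle using confidence intervals.

CK2 earns its place in the model if its inhibitors move F toward 1. If only Go6976 does, I will redraw the pathway through PKC.

Labs disagree about this pharmacology, so I should check our own preparation. I will retrieve the time constants in milliseconds and wash TBB onto fresh cells for 20–30 minutes, with and without apamin. Extra slowing in apamin would make the spreadsheet's apparent block inconclusive.

My model notes must also say that a small sample cannot exclude a partial CK2 role, and that somatic tails may miss regulation confined to spines.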